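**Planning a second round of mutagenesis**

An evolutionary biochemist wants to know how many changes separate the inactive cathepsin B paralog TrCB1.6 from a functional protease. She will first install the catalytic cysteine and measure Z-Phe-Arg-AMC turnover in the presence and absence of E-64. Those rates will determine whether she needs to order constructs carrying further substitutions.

Turnover and inhibitor sensitivity are separate properties. Cysteine-restored TrCB1.6 is catalytically active, although unstable, and about a third of its activity withstands 100 µM E-64. Dismissing it for poor inhibition would prompt a needless search for additional mutations.

Compare the freshly activated mutant with identically processed parent protein and a pepsin-only mock. Measure inhibition on its own, using a vehicle control of the same age. If only the mutant rises above background, count one substitution as sufficient for activity and order no further constructs for that purpose.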